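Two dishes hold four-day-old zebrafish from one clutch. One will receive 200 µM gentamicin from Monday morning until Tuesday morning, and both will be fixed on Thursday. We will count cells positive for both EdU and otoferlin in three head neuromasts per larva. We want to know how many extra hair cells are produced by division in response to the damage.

Let G be labeled hair cells from growth, assumed equal between dishes, and R those produced by regenerative division. If a fraction f of R inherits label, then treated minus control equals (G + fR) − G = fR.

Proliferation peaks roughly 12 to 21 hours after injury, before Tuesday's washout. Starting EdU on Tuesday could therefore leave f near zero, hiding even a large R. To raise f, give both dishes 500 µM EdU throughout the exposure day, then chase for 48 hours in plain medium.

This timing is inferred and direct evidence is sparse, so check it with a parallel pulse after washout.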